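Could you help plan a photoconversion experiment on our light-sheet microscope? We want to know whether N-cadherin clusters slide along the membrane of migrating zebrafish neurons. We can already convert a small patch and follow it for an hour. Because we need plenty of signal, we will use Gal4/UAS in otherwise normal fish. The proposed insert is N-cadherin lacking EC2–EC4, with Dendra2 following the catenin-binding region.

First, move Dendra2 so that it replaces the tail, directly after the charged residues bordering the transmembrane segment. Strongly expressed, your present insert could act as a dominant negative, leaving you tracking clusters in arrested neurons.

Second, leave EC2–EC4 out, preserving the signal peptide, prodomain, EC1 and EC5. With both deletions, the protein accompanies full-length cadherin while allowing migration even in bright cells.

Third, since this design has had little testing, verify colocalization with tagged full-length cadherin and normal movement at high expression. Then convert a patch and follow one complete step.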